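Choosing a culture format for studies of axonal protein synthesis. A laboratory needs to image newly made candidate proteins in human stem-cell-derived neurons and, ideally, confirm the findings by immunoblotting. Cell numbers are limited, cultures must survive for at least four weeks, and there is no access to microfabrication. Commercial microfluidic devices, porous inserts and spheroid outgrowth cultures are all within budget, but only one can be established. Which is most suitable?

Spheroid outgrowth is the best fit, because it uses few cells, lasts well beyond four weeks and gives axons you can both image and harvest.

Start with about 10,000 to 20,000 cells per spheroid on polyornithine and laminin-coated glass, feeding by gentle half changes. For blots, cut out the cell bodies and pool the axons from several spheroids, piloting the yield first. Check purity with DAPI, MAP2 and a nuclear marker on the blot. There is no fluidic isolation, so sever axons just before labelling to establish local synthesis. Otherwise, some protein labelled in cell bodies may reach distal axons even during a short pulse.

The alternatives suit different priorities:

- Microfluidic devices are better if axon-only drug treatment or labelling of intact axons is essential, but yield very little protein.
- Porous inserts are better if blotting matters most, but need more cells and are awkward to image.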